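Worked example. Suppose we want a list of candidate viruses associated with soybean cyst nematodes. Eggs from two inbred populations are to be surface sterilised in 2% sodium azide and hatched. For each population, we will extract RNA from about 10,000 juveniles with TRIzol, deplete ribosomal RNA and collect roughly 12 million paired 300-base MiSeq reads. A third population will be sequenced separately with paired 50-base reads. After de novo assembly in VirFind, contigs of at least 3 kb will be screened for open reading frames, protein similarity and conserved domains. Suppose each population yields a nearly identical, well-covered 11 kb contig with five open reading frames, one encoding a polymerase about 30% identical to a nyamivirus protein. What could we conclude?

Let's first ask whether we could get this contig without a matching RNA. Assemblers can join unrelated reads, especially at repeats or where coverage is thin. Here, though, we would need the same 11 kb mistake three times, from different populations and two read lengths, with good coverage and five open reading frames preserved. Sequencing errors would not invent a recognisable polymerase either. Read leakage between libraries could spread a real sequence within a run, but it usually gives low coverage and would hardly explain the separately sequenced population. We can set a technical artefact aside.

Next we ask whose RNA it is. Azide treatment does not remove every trace of surface material or any internal microbes, and ribosomal depletion retains RNA from all of them. For a passenger to explain the result, however, it would have to persist through egg treatment and hatching and supply plenty of viral RNA in all three populations. That is possible, but the nematode is the likelier host, particularly since nyamiviruses are known from invertebrates. Our aim is also only to list associated candidates.

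Now we look at the sequence itself. About 30% identity would be weak over a short fragment, but across a long polymerase with its conserved motifs it is good evidence of distant relationship. An 11 kb RNA with five open reading frames also fits an unsegmented negative-sense virus.

We can conclude that we have a strong candidate for a novel nyamivirus-related virus, probably with most or all of its coding sequence, associated with all three populations. It belongs on our list. We have not yet shown replication in nematode cells, complete genome ends or any effect on the host. We would follow up with RT-PCR on fresh material, end mapping, a polymerase phylogeny and strand-specific in situ detection.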